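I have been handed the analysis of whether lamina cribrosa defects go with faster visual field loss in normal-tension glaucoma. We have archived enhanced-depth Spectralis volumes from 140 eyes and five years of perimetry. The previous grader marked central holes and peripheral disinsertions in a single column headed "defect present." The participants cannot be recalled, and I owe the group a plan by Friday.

That single column worries me. These scans register only light matching the reference polarization. Scleral collagen is birefringent, so an intact insertion can look like a dark cleft. Averaging would preserve it, and neighboring slices and en face views could show it too, so a second grader would settle nothing.

The real test is whether each gap survives polarization-independent imaging, which sums the intensities of two orthogonal channels. Our archive holds only one channel, so I must carry the uncertainty into the analysis.

First I will split marginal gaps from central holes. Then I will refit the progression model with increasing numbers of marginal gaps relabeled as intact, to see when the conclusion changes. Most are probably real, but the evidence is too thin to supply a correction factor.

The manuscript will name the device and say, "Peripheral hyporeflective gaps were considered suspected defects, as birefringence artifact could not be excluded." If the association hangs on two or three such eyes, I will say that too.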